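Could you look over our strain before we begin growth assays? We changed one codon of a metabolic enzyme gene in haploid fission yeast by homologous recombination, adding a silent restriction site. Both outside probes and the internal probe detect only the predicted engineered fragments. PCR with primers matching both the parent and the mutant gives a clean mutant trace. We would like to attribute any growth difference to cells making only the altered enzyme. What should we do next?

Your strain is haploid, so the missing parental band settles the matter. In a heterozygous diploid, a large tandem duplication can preserve a normal copy unnoticed, because the untargeted chromosome gives the same band and base. That case calls for dosage measurement or removal of the masking allele. Here, any surviving normal copy would have appeared on your blots and trace, and none did.

Record the replacement as confirmed and freeze the strain. Then compare its growth with the parent's in replicate cultures, including an independent transformant if you have one.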